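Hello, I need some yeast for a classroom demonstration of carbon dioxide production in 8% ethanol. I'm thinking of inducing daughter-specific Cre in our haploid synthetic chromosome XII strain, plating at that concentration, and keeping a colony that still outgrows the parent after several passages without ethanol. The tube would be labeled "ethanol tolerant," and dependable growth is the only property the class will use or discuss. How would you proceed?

Picking survivors is the standard route, and it misleads when they are all counted as rearranged. In your strain, Cre induction followed by 8% ethanol selection yields many colonies without detectable rearrangements. Your demonstration depends only on growth, however, so a stably tolerant clone serves whatever its chromosome looks like. You need neither genotyping nor a Cre reporter. Streak out several survivors, passage them without ethanol, and compare them with the parent on ethanol just as you propose. Freeze the most dependable one and use it for the class.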